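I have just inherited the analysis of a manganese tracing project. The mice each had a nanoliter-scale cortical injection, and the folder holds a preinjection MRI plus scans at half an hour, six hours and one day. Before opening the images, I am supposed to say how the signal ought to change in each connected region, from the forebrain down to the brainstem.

My instinct is to picture a wave reaching the brainstem last. Does the arithmetic allow that to matter? Eight millimeters at around 5 mm/h is less than two hours. By my six-hour scan, the trip is long over.

So I need to ask who is still being supplied overnight. The injection site should be nearly empty at one day, and I will check that first. Its direct targets should then be losing manganese, including distant, sparsely innervated ones. Anything fed by a well-loaded striatum could keep accumulating it.

If the dark cores at half an hour sit in cingulate cortex, I will write "down" for locus coeruleus and "up" for globus pallidus and substantia nigra. Ranking by distance would have given me roughly the reverse.

After alignment and normalization, I will express regional intensity as percent change from the half-hour scan and compare the delayed scans, treating animal as a random effect. I should rule out ventricular spillover too. My labels remain provisional, since the evidence is slim and two delayed scans reveal neither peaks nor synapse counts.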